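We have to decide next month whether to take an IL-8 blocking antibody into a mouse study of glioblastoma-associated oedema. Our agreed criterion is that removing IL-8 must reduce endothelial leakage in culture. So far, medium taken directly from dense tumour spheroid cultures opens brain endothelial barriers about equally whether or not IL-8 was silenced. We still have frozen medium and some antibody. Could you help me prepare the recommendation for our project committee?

Recommend one more round of culture work before the vote. Your present comparison cannot distinguish an irrelevant ligand from an overloaded assay. Dense cultures may release so much IL-8 and other permeability factors that what survives silencing still opens the barrier fully, so you risk abandoning a useful target.

Begin by confirming depletion with an ELISA, using several independent siRNAs. Then do the decisive experiment, which is to measure leakage across undiluted, 1:5, 1:20, 1:50 and 1:100 control medium, going lower until leakage subsides. Add silenced samples if stocks allow.

Write into the decision criteria a dilution at which control leakage has just left its plateau and remains far above baseline. Do this before the independent repeats. The usual starting point of 1:20 rests on limited evidence, so let your spheroids' curve override it. No dilution is needed if the original medium is already below maximum.

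Prepare both arms at that same strength in warm serum-free medium. For 1:20, use 50 µL plus 950 µL, scaled to your inserts, and fully replace the starvation medium. Read 40 kDa FITC-dextran passage (1 mg/mL) about an hour into treatment. Lengthy preincubation can miss the acute opening. If you want supporting phospho-ERK data, choose its dilution separately, lyse at 5 minutes and anticipate incomplete suppression.

Include three further arms: silenced medium with recombinant IL-8 returned to the diluted control concentration, control medium with your antibody, and endothelium given 200 nM SB225002 for 45 minutes beforehand to inhibit CXCR2.

If silencing and antibody both reduce leakage and add-back restores it, your criterion is met at that dose. If CXCR2 inhibition does better, residual IL-8 or a second ligand may be involved, which matters for an antibody targeting only one. If nothing changes at a submaximal dose, stopping is better justified.

Show the committee the undiluted findings as well. Even a clear effect after dilution leaves open whether a tumour needs IL-8 to cause oedema.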